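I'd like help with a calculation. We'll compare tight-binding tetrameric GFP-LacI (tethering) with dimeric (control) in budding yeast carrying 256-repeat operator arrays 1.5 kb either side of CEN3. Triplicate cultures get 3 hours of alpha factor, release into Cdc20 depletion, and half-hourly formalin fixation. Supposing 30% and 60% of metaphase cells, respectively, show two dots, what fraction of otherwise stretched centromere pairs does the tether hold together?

The control implies that 60 of every 100 metaphase pairs would be visibly stretched. With the tetramer only 30 are, leaving 30 held together.

Could those extra single dots be faulty attachments? The tetramer would have to spoil attachment in about half of the otherwise stretched pairs. That is unlikely, since the kinetochore assembles on roughly 125 base pairs, well clear of arrays 1.5 kb away, and the control also has repressor bound there. Linked sisters can still bear tension, and the Cdc20 arrest allows extra time to correct errors.

The fraction is therefore (60 − 30)/60, so the tether holds together 50% of the pairs that would otherwise be stretched.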